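A fly's muscle shows tiny voltage blips, each supposedly caused by one packet of transmitter. At hyperexcitable synapses the blips are too large, probably because several packets arrive together. Take one as your unit, and you undercount the packets in a full response.

Now think of a cloned DNA circle carrying two identical copies of its vector, the carrier molecule. Short-read software folds them into one, and unrelated inserts can seem to be neighbours. The mechanisms differ, but each time something plural has been written down as singular.

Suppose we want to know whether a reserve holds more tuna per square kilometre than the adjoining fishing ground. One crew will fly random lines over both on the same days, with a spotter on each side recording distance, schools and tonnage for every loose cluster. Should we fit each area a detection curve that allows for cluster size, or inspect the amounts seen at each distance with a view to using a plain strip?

Our blip, or our assembled vector, is the sighting, and the units hidden in it are schools. Spotters may carve up a cluster beneath them but leave a distant one whole. The curve reads that as missed fish and inflates biomass. If clusters sprawl more in the reserve, the inflation could be greater there, and we might credit protection with an artefact.

So take the second route. We have an advantage over the physiologist, because our spotters write down what each event contains. For each area, plot total schools and total tonnage across equal-width distance bands. If they hold steady while sightings fall, choose a strip over which both areas are flat, and compare tonnes inside it per area searched, as relative indices. Turn to a detection curve only if those totals decline as well.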